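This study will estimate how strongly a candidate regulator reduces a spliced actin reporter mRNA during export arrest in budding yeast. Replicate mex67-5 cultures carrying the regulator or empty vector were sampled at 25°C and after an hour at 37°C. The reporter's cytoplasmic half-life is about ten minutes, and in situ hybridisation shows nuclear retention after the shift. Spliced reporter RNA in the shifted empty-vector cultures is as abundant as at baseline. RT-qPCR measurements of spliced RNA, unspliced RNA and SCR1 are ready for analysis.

Analysis plan: The usual approach compares regulator with empty vector in the export mutant alone, and it fails when the nuclear exosome destroys the retained target. The control then falls towards the detection limit and hides further repression. That situation calls for a mex67-5 rrp6Δ strain, harvested while the control still has ample spliced RNA.

Here, the control remains abundant. Leftover cytoplasmic RNA cannot explain this, because six half-lives leave only 2^(−6), or about 2%, of it. We will therefore analyse the existing cultures without deleting RRP6.

We will normalise spliced and unspliced RNA separately to SCR1. For each replicate, repression will be 1 − S(regulator)/S(empty vector), where S is normalised spliced RNA at the same temperature and time. We will report the mean and its uncertainty beside baseline repression, since the regulator may act before the shift.

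Because experience with export blocks differs among laboratories, the analyst should check that every control replicate lies far enough within the assay's quantitative range to reveal a severalfold decrease.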